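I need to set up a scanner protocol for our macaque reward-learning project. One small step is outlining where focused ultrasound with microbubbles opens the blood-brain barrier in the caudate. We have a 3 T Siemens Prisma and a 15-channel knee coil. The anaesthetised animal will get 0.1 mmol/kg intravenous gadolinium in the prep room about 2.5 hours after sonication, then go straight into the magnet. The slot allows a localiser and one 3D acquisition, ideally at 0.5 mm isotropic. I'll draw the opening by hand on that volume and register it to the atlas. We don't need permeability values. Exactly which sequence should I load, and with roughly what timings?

With one volume and no pre-contrast image, I need the leak to be recognisable by its brightness alone. MPRAGE is tempting for atlas registration, but it makes grey matter much darker than white. Modest enhancement could simply lift caudate to the intensity of the neighbouring internal capsule, obscuring the border I want to draw.

A spoiled gradient echo reduces that problem, although it retains appreciable grey-white contrast and shows enhanced veins along the ventricle. Short-TR SPACE has a flatter background, responds well to low gadolinium concentrations and suppresses flowing blood, though labs report mixed results on whether it shows openings better than MPRAGE. I would lose some anatomical contrast, but the ventricles and brain outline should support registration. Choroid plexus will still enhance, though its position inside the ventricle identifies it.

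Could the barrier have closed by 2.5 hours? That seems unlikely, since these openings generally last several hours or longer. Gadolinium also needs time to accumulate, but positioning, the localiser and a long acquisition should provide that without a deliberate wait.

My remaining concerns are blur and noise at 0.5 mm. A short echo train limits blur, and the knee coil fits a macaque head reasonably well. With 192 by 160 phase encodes, 30 echoes per train and a 700 ms TR, I get about 12 minutes per unaccelerated average. Voxels this small justify two.

Load 3D T1-weighted SPACE without inversion preparation: TR about 700 ms, minimum TE (roughly 12–20 ms), echo train about 30 and 0.5 mm isotropic voxels. Cover the head sagittally, approximately 128 × 96 × 80 mm adjusted to the animal, with two averages, taking about 24 minutes. I'm fairly confident this will give a traceable opening and adequate registration.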